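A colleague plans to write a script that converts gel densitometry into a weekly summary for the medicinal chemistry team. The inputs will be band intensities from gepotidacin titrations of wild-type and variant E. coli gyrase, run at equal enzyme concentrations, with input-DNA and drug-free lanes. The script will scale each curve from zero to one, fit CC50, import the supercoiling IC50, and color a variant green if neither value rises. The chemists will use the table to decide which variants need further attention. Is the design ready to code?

These intensities come from plasmid nicked by drug-trapped gyrase, so curve height records how much DNA is broken. Rescaling erases that information. A resistant variant can lose most of its gepotidacin-induced cleavage with neither midpoint rising, and this script would color it green.

Compute 100 × nicked / input for each lane, subtract that enzyme's drug-free value, and fit the unscaled curve. Add columns for net plateau at saturation and its ratio to wild type. Mark collapsed plateaus as evidence of resistance, and reserve green for variants with both potency and plateau largely intact.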